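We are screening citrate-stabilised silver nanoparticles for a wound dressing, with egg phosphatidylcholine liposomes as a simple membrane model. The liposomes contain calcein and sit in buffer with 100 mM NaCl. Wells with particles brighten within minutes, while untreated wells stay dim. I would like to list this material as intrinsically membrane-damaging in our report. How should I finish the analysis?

First test whether the damage needs salt. Citrate-stabilised gold can make phosphocholine vesicles leak in saline but barely at all in low salt, and untreated wells cannot expose that joint effect. Silver needs its own check.

Run the same liposomes with and without particles in NaCl and in sucrose, matching osmolarity, buffer, pH and dose. Subtract each medium's blank, then divide by its blank-subtracted Triton signal. If release disappears in sucrose, label it salt-dependent, which still matters in salty wound fluid. If it persists, added salt is not required.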